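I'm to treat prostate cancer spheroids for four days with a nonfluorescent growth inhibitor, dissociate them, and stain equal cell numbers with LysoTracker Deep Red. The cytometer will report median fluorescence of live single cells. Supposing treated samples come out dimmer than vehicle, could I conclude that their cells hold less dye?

Drug fluorescence is no concern, since this compound has none. But I am comparing brightness between groups that will have grown unequally. A score fed by a second trait favours whichever group has more of it. Information scores for excitatory synapses, for instance, promote unconnected neurons because they also reward one cell's firing predicting another's silence.

For that to happen here, tissue amount must enter my number. In intact spheroids it does: Deep Red marks the living outer layers, so its total falls with dose alongside ATP, even if no cell dims. My cells, though, are stained in equal numbers and measured individually, so nothing is summed over a spheroid.

I'll compare medians with vehicle as usual. A reproducible drop would mean less dye per surviving cell.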